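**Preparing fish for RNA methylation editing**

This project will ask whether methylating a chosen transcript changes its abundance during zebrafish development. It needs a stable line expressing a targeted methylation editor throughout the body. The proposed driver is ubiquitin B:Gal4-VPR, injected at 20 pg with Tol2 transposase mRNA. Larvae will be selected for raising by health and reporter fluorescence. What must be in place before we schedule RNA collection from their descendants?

1. **Build the driver with QF-VPR and put the editor under QUAS.** Everything else depends on this. Under the proposed conditions, as little as 15 pg of Gal4-VPR plasmid kills essentially every embryo within five days, and repeated injections fail to give founders. Most embryos tolerate QF-VPR, with comparable early activation.

2. **Start at 15 pg and 20 pg of driver, with a QUAS reporter.** QF-VPR has some toxicity at very high doses, so resist loading the needle for extra brightness.

3. **Include 25 pg of transposase mRNA in every test.** A plasmid-only injection gives false reassurance, since even Gal4-VPR causes no visible harm that way.

4. **Inject siblings with a frameshifted driver.** They experience the same needle and DNA load without making the intact activator, which separates injection damage from protein toxicity.

5. **Record health and signal through day five, then raise plenty of positive larvae.** Ubiquitous QF-VPR does yield founders, but they do not come easily.

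6. **Test each recovered line for reporter brightness and methylation at the target.** A healthy line can be too weak to be useful. One suspicion is that we end up selecting fish with few copies, though the insertion site or the promoter's strength could also be to blame.

7. **If editing is poor, try another promoter on QF-VPR.** Heat-shock and heart-specific drivers support CasRx knockdown, so an inducible or tissue-specific version would be our first bet for this editor. Heat shock suits the body-wide aim. For a day-four collection, one schedule is two 1-hour shocks at 37°C on day two and two 30-minute shocks at 38°C on day three, with 8 hours between each day's pair. Heat the controls too.

Begin the QF-VPR cloning now, and book the main RNA collection once a line edits its target.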